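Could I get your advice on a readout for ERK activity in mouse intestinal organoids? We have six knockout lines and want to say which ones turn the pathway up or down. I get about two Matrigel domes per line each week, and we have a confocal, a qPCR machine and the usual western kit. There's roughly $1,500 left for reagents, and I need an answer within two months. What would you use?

I'd use qPCR for ERK target genes. One dome usually gives enough RNA, it fits your budget, and transcripts are less disturbed by harvesting than phospho-ERK is. Measure Dusp6, Spry4, Etv4 and Etv5, normalised to two reference genes such as Hprt and Tbp.

The medium matters most, because the usual 50 ng/ml EGF can mask increased signalling. Split all lines and a matched control together. On day two or three, wash well and give one dome fresh complete medium and the other EGF-free medium, then harvest 24 hours later. Lines that turn the pathway up should stand out without EGF, and those that turn it down should show best with it.

Lyse each dome directly in 500 µl to 1 ml of TRIzol, add glycogen at precipitation, and reverse transcribe equal amounts, around 100 to 200 ng. Spend the first two weeks validating primers on control organoids, including 24 hours with 100 nM trametinib, and keep the genes that fall clearly. Then collect four weekly replicates, leaving two weeks spare. Allow roughly $1,000 for extraction, reverse transcription, primers, inhibitor and SYBR mix, using duplicate 10 µl reactions.

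Average the targets' log2 fold changes against that week's control, and call a line up or down when the genes agree across passages. Photograph the domes and include Lgr5 and Alpi, since altered differentiation can mimic a signalling change.

A western for phospho-ERK over total ERK is the best confirmation for your strongest one or two lines, but may need several pooled domes and quick, cold Matrigel removal with phosphatase inhibitors. Whole-mount phospho-ERK staining is better if you suspect a change confined to crypts, though it is harder to quantify. A live ERK-KTR reporter suits questions about dynamics, but establishing it in seven lines would probably use up your two months.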